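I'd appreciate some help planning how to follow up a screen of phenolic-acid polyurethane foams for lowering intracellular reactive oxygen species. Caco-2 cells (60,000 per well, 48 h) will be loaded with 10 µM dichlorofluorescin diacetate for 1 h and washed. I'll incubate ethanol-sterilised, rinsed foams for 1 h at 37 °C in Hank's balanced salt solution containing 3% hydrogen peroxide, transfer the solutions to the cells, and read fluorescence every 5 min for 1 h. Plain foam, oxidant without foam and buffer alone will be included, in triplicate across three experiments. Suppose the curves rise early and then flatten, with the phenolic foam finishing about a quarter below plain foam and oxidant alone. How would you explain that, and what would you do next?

I'd read this as less dye signal from severely injured cells, which doesn't establish intracellular protection. Repeat the screen with far less peroxide first.

Three percent hydrogen peroxide is roughly 0.9 M, about a thousand times a usual Caco-2 challenge. A small foam piece is unlikely to consume much of that, so every oxidant group will probably be dying during the read. The early rise and plateau fit rapid probe oxidation followed by probe depletion, leakage and cell failure.

Because plain foam shares that exposure, killing alone needn't explain the 25% gap. Leached phenolics could be intercepting radicals, but they could also hasten cell damage, lower the pH or quench fluorescence, and these curves cannot separate those possibilities.

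Titrate peroxide from roughly 50 µM to 1 mM, choosing a dose that gives a clear signal with about 90% viability. Retest the foams with parallel propidium iodide staining and peroxide-free extracts. Also measure residual peroxide and check the extracts against oxidised dye without cells. A reduction in viable cells, without quenching, would support antioxidant activity.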